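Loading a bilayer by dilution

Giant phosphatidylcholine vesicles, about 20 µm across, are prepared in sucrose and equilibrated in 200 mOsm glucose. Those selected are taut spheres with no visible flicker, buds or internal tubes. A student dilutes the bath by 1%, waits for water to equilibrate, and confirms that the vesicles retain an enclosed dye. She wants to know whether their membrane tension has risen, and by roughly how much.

Swelling can leave tension unchanged when a membrane has spare area. Leukocytes, for example, have folds that seem to open at nearly constant tension, although findings differ between laboratories and need checking in each cell type. These vesicles are already taut and have no buds or tubes to draw on. Added volume must stretch the bilayer, so the ordinary elastic calculation applies.

First find the volume change. A 1% dilution increases volume by about 1%, neglecting the small opposing pressure from the membrane. Next convert to area with A/A₀ = (V/V₀)^(2/3), which gives a strain of about 0.7%. Finally, multiply by the area expansion modulus K, roughly 240 mN/m for a fluid phosphatidylcholine bilayer:

ΔT = K × ΔA/A₀ ≈ 1.6 mN/m.

The student can conclude that tension has risen, by something on the order of 1 mN/m. The calculated figure is an upper estimate, because undulations too small to see absorb some strain. Further dilutions should be small, since bilayers rupture after stretching by only a few percent.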